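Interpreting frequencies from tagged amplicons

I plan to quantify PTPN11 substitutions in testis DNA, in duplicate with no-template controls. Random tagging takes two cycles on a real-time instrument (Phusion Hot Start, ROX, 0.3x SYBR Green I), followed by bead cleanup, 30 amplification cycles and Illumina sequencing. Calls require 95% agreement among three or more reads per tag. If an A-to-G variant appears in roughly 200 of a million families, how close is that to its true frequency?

Your consensus rule removes nearly all sequencing and later amplification errors, so what matters is anything that alters the template or its copies during tagging.

SYBR Green binds DNA and is illuminated, so it could promote photodamage or disturb fidelity. However, exposure at 0.3x for two cycles is slight, and ROX is a largely unbound reference. Photo-oxidation would also mainly give G-to-T changes, whereas heating mainly gives C-to-T through cytosine deamination. Adenine deamination can give A-to-G but is much slower. Phusion's own errors contribute roughly one to a few per million at a site, so background would need to be dozens of times higher to explain your count.

The beads should recover both alleles equally, but could carry over tagging primers that give one molecule several tags. That would affect mutant and normal molecules alike, overstating precision without systematically shifting their ratio. Check that the family count fits your input, at about 300,000 haploid genomes per microgram and up to two tagged strands each.

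The true frequency in this DNA should therefore be close to 2 × 10⁻⁴. Counting gives a 95% interval of roughly ±14%, or ±20% if both strands of each molecule were counted, with background probably adding only a few percent at most.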